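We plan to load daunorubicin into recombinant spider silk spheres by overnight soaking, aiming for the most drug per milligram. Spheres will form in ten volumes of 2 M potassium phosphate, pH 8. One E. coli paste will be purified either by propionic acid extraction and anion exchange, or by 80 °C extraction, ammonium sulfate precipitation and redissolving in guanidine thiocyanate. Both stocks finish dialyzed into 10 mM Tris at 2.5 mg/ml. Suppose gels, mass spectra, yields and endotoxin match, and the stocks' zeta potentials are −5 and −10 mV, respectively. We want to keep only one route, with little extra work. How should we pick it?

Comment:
With gels, mass spectra, yields and endotoxin matching, we are tempted to keep whichever route is less trouble. Heat or acid could have clipped or modified the silk, but substantial damage should have shown in those comparisons. Endotoxin could bind a cationic drug like daunorubicin, but equal amounts give neither route an advantage. What those tests say little about is what travels with the protein, and how the chains are associated.

One stock has met propionate and an anion exchanger, while the other has met sulfate, guanidinium and thiocyanate. Dialysis removes free salts well, but it need not erase differences in folding or small aggregates, and it retains nucleic acid fragments that the column might have removed. The gap between −5 and −10 mV is small enough to be partly noise, yet it leaves us unable to assume the stocks are equivalent. Nor will 2 M phosphate necessarily reset them, since rapid salting out can trap whatever is present inside the spheres.

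Could we just take the more negative stock? Daunorubicin should favor negative charge, but we measured that potential before the spheres existed. Uptake also depends on their size, internal packing and accessible hydrophobic sites, so the ranking could reverse. Measuring sphere charge would give us another proxy for nearly the effort of measuring loading itself.

That measurement has its own catch, because drug leaving the supernatant has not necessarily entered silk. It can stick to tubes, and leftover alkaline phosphate could encourage precipitation or degradation overnight.

We will make three small sphere preparations from each stock, wash them into the intended loading buffer, and soak equal masses overnight with excess daunorubicin in the dark. We will calculate uptake per milligram from supernatant and rinse absorbance, correcting against a silk-free tube handled identically. We keep the route that loads more, or the easier one if the difference lies within replicate scatter. We cannot confidently predict the winner, but are fairly sure this two-day comparison will settle the choice.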